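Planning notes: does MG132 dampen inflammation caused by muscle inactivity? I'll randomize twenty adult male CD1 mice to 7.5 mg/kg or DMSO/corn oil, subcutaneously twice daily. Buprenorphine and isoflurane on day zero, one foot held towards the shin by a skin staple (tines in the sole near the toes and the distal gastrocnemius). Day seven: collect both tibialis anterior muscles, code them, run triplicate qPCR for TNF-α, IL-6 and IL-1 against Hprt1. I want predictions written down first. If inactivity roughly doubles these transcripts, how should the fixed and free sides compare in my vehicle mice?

Let's sketch the leg first. The foot is folded towards the shin, so the tibialis anterior sits shortened and inactive at the front. One tine is in the sole and the other is at the back, in the distal gastrocnemius. Neither enters the muscle we collect.

Could the wound or posture still raise its cytokines? We're measuring RNA made within the sample, so a wound has to induce transcription there or send cells into it. The punctures are small, roughly millimetres away and outside the anterior fascial compartment. Their acute response should peak in the first one to three days, well before we sample. Anything circulating reaches both legs. To rival our effect, local spillover would have to add about a whole baseline's worth of transcript across the muscle. If it reached a tenth of the tissue, that portion would need roughly a tenfold rise persisting at day seven. That's unlikely with clean staple sites and a well-perfused foot, though we should record swelling or infection. Holding the muscle short is part of this immobilization model.

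Then we ask whether the free leg is a fair baseline. It carries somewhat more weight, but the tibialis anterior mainly lifts the foot, and the extra load falls mostly on the calf. Even an illustrative 20% rise on that side would only turn a ratio of 2 into about 1.7. It would have to double to erase the contrast.

Finally, shrinking muscle may yield less RNA, but Hprt1 normalization handles a general loss. Hprt1 would need its own twofold shift to create or cancel our effect, which would show as about one cycle at equal RNA input.

So we write down that, in vehicle mice, TNF-α, IL-6 and IL-1 transcripts should be roughly twice as high on the fixed side as on the free side, a paired ΔΔCt of about −1.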